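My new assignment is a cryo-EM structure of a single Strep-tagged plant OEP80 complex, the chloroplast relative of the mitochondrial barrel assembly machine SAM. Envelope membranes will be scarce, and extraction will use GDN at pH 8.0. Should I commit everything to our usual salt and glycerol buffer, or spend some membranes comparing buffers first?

I'll be freeing a barrel with an accessible seam from the membrane that orients it. Exposed sticky edges can find each other in solution and create assemblies that never existed in vivo. Fungal SAM forms inverted, open-gated pairs this way. For OEP80 that's only a suspicion, but I could misread its conformation or lose scarce protein discarding dimers.

I'll compare first. With SAM, 200 mM arginine from solubilization through affinity elution favours single copies, probably by weakening stray contacts, and can be dropped at size exclusion. I'll run that schedule beside our usual one at matched pH, and examine both concentrates by blue-native PAGE.

If the usual prep is already monomeric, I need no additive. If arginine helps, I'll scale up at the lowest dose that gives mostly single complexes with every subunit still present on SDS-PAGE.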